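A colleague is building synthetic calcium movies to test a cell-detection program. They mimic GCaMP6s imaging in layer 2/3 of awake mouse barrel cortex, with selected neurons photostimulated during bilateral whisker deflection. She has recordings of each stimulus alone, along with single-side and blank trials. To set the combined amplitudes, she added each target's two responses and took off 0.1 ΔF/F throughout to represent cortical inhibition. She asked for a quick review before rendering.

Restore the full sum for targets that are well driven by the contralateral whiskers, and keep the deduction for untuned and ipsilateral-preferring targets. Touch does recruit strong inhibition, but the net loss is selective. The present recipe makes the best sensory cells about 0.1 ΔF/F too dim, which could distort the detection test.

Assign side preference from the area under the ROC curve (AUC) between the two sides. Score responsiveness as 2 × AUC − 1, this time comparing whisker trials with blanks. With P as the light response and S as the touch response, give responsive contralateral cells a mean of P + S and the remainder P + S − 0.1. For a simulated P of 0.35, a driven group with S = 0.25 gets 0.60, while a silent group gets 0.25.

Leave the deduction adjustable, because its supporting evidence is narrow and it may vary with P. Before calling the movies realistic, record interleaved light, touch, combined and blank trials, and compare each class with its sum.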